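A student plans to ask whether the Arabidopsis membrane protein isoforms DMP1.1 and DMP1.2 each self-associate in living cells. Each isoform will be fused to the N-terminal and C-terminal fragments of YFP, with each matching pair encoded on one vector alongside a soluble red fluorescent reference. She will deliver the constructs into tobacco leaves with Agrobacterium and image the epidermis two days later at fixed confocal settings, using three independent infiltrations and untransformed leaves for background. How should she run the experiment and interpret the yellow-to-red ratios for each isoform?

Split YFP fragments have their own affinity for each other, and once joined they essentially never separate. Two days of strong expression in a membrane, where proteins are crowded into two dimensions, gives ample opportunity for chance collisions to build up fluorescence. Both isoforms will therefore probably glow whether or not they self-associate. The red reference corrects for delivery and expression, and untransformed leaves reveal autofluorescence, but neither measures this spontaneous assembly.

She should add constructs in the same vector that pair each isoform with a non-interacting membrane protein, matched for compartment and with its YFP fragment on the same side of the membrane. Each isoform needs its own control if their locations differ. She should include a known interacting pair, check fusion levels by immunoblot, and compare background-subtracted ratios using the infiltrations as replicates.

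As planned, the ratios cannot establish self-association. Only a ratio clearly above the matched negative control at similar expression would support it, ideally confirmed by FRET-FLIM or co-immunoprecipitation.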